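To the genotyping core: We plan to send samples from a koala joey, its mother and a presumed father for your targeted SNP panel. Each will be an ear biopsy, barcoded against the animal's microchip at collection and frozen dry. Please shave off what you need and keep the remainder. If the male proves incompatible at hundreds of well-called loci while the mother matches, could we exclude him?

Reply: Swapped tubes would be most people's concern, but barcoding against the microchips covers that.

Shaving a frozen specimen can be a poor way to sample when the wanted cells only coat it. With koala faecal pellets it leaves most loci uncalled, probably because the shavings are largely food residue. We ask for those to be shaken in lysis buffer when fresh, and extract the frozen wash.

Yours are biopsies, which are koala tissue all the way through. Every slice supplies host DNA, and tissue is the standard against which pellet methods are judged.

Send them frozen as planned, and we'll slice and extract them normally. Hundreds of incompatibilities, with the mother matching, would be far beyond ordinary genotyping error, and you could exclude that male.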